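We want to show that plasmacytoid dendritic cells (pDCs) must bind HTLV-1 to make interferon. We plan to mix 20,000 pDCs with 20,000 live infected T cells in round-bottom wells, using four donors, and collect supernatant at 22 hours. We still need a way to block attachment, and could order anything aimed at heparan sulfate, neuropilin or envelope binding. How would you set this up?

Start with how your virus is presented. It arrives packed in a matrix on another cell's surface, whereas attachment blockers usually earn their reputations against free particles.

A dissolved decoy works only if it can reach the surface it is meant to cover. Embedded particles are probably sheltered from it, and a decoy with many binding sites may catch both the matrix and the approaching cell, fastening them together.

Here the tempting decoy is heparin, since HTLV-1 attaches to heparan sulfate. Choose it, and undiminished interferon could persuade you that binding is dispensable.

With intact infected cells, heparin at 50 U/mL actually increases pDC contacts and interferon, without detectably changing transmission. The evidence is limited, and bridging is inferred. Use the envelope's receptor-binding domain as your blocker, because it reduces binding, interferon and transmission in co-culture. Compare treated and untreated wells within each donor, and give pDCs a soluble TLR7 agonist with and without blocker to check their responsiveness. If you also test heparin, predict a rise, count conjugates at 4–5 hours, and give transmission its own reporter T-cell assay.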